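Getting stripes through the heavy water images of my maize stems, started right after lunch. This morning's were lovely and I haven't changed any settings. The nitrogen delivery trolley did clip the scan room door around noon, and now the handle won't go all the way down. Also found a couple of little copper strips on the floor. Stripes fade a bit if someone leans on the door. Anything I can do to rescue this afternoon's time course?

Yes, you can probably save it. The trolley has almost certainly broken the door's radiofrequency seal. Those copper strips are its contact fingers, and leaning on the door partly closes the gap that is letting interference in.

Tell the facility manager now, and ask for spare finger strip. Check for a bent finger obstructing the latch, without forcing the handle, and clean the contacts with alcohol. Without spares, bridge the gap with folded copper or aluminium foil touching bare metal on both door and frame. Hold the door tight from outside with a nonmagnetic wedge, with nobody inside, since the latch could jam. Keep steel tools out of the room.

Run a quick noise-only scan, then repeat one of this morning's images. If stripes remain and the noise shows a narrow spike, a narrower readout bandwidth may exclude it, or swapping read and phase directions may move it off the stem. Extra averages are the fallback. Keep a reference tube of dilute heavy water in view so you can compare across any changes.

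If labelling has started, keep acquiring on schedule, save the raw data and note the affected time points. Stripes caused by a few k-space spikes can often be removed afterwards. Keep the strips for the engineer, and book a proper repair and shielding test.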